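Dear colleague,

An enzymologist would naturally assume that DNA surviving a huge dose of repair enzyme cannot be cut by it. Yet APE1, nearly helpless against peptide-linked damage in its ordinary buffer, cuts it gradually when magnesium is scarce and the pH slightly acidic. Why remains unexplained.

Microbiologists meet something similar when ranking soil strains for secretion of iron-capturing molecules. One strain does best on glucose and another on benzoate, so a single medium can bury a strong performer. Both verdicts partly measure how well the subject fits the test.

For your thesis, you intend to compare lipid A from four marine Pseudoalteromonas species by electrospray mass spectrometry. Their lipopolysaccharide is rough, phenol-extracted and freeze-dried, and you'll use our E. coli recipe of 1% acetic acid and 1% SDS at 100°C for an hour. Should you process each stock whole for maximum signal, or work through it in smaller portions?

Four unlike materials are about to meet a borrowed default, and those furthest from it will fare worst. With hydrolysis standing where buffer and medium stood, a hard-to-cleave species could appear to have little lipid A, or fewer forms, and you would have nothing left to retest.

Use portions. This recipe can fail even between strains of one species, possibly because their cores differ. I can only suspect it of your organisms, so check a little of each beside our E. coli. Rough material has no ladder, so follow the loss of its intact band on a silver-stained gel. If that lingers, increase acid and SDS to 2%, then 4%, sampling every hour for four hours. You can't simply pick the biggest signal, as the microbiologists do, because acid also strips phosphates and acyl chains. Choose the mildest treatment that removes the band, and cross-check escalated samples by hydrolysing independent preparations in 1 M acetic acid.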